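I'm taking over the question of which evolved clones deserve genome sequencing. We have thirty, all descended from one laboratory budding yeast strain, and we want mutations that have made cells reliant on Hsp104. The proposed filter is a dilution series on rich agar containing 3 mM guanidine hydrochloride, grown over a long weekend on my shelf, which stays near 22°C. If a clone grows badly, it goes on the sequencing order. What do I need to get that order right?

I need to put these plates in the 30°C incubator. At my shelf's temperature, 3 mM guanidine suppresses colony growth of ordinary wild-type laboratory yeast on rich agar, sometimes completely. At 30°C the same cells grow almost normally. The shelf version could therefore put all thirty clones on the order, and I'd be searching their genomes to explain a response their ancestor already had.

Nothing about our question requires cool growth, so moving costs me only some incubator space. I'll pour one batch of YPD, adding aqueous guanidine stock to half for a final 3 mM. Every plate gets a dilution series of the ancestor beside the clones, and treated and untreated plates go in together.

For scoring, I'll first ask how much each clone loses relative to its own drug-free row, then whether that exceeds the ancestor's loss, which should be slight. That identifies drug-sensitive clones. To tie the sensitivity to Hsp104, I'll introduce a dominant-negative allele into those clones and the ancestor, and order sequencing for the clones it selectively impairs.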